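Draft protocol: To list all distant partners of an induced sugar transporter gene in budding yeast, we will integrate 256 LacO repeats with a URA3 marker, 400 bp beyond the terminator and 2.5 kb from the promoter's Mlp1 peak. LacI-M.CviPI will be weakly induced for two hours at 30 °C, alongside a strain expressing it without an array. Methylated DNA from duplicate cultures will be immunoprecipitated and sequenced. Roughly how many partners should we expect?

Comments: The obvious concern is that free enzyme will methylate open chromatin everywhere, but the array-free strain accounts for that background.

More consequential is how near the labelling device lies to a place where the chromosome is pinned. A flexible chain generally moves least beside its pin, so a label carried there has fewer chances to meet anything remote.

In this design the pin is the nuclear pore attachment marked by Mlp1, and only 2.5 kb separates it from the enzyme. Expect a handful to a few tens of distant partners, together with convincing local methylation. Presented as complete, that list would understate the gene's contacts.

Viewpoints 6–9 kb from a pore site typically yield one or two hundred contacts, several-fold to over tenfold more than those within about 3 kb, probably because they move more freely. The drafted position suits picking out the closest partners. For a broad inventory, revise it as follows.

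1. Locate the nearest Mlp1 peak on each side of every candidate insertion.
2. Integrate the array about 7–9 kb from the nearer one. This is a working range, and the optimum isn't known.
3. Keep the two-hour induction, titrating for the best local methylation relative to the control.
4. Count reads per nucleosome-depleted region, and call gains at log2 fold change above 0.7 and adjusted P below 0.05. Score those beyond 30 kb or on other chromosomes as distant.
5. Report the array-to-peak distance with the count, and make no claim of few partners until a viewpoint beyond 6 kb agrees.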